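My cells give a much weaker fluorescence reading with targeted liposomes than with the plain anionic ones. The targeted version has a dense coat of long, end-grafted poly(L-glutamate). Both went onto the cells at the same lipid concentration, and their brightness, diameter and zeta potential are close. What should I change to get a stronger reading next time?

Consider changing the attachment. Dense poly(L-glutamate) grafts can hide the normally adhesive liposome surface, cutting association around tenfold even at matched charge. Adsorbing the chains over poly(L-arginine) can instead lift it tenfold above plain liposomes.

Compare all three formats in your cells at equal dose, subtracting autofluorescence and correcting for brightness. If you must keep the graft, try 3, 10 and 20 times the dose while watching viability, though recovery isn't guaranteed.

These estimates reflect one ovarian line and one polymer. Grafted hyaluronan, for instance, can enhance uptake where CD44 is abundant.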